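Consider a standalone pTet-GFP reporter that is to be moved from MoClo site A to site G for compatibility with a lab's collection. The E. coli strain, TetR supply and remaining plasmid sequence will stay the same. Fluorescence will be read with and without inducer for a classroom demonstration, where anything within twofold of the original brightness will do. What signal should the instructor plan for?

Blank-subtracted fluorescence is roughly promoter activity multiplied by factors for plasmid copy number, translation and detection. With those factors unchanged, the new signal divided by the old equals the ratio of promoter activities.

For J23100 or pBAD, a different upstream scar can change that activity more than tenfold, which calls for screened spacers when levels matter. Here the promoter is pTet, which barely varies among A, E, F and G. The ratio should be near one, within the allowed twofold. Clone it directly, plan for the original brightness, and measure it as usual.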